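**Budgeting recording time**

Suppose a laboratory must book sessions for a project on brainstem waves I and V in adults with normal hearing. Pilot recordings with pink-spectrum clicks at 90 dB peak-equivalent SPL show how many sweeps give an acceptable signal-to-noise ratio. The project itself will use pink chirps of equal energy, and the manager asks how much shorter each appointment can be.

With unchanged noise, the required sweep count is N(chirp) = N(click)/r², where r is the chirp-to-click amplitude ratio. Any optimism about r is therefore squared.

Estimating r by realigning click responses is optimistic. At high levels, low tones also stimulate the basal cochlea, and sweeping the frequencies appears to split this excitation from the base's own, reducing its output. Pink stimuli can lose about a third in the highest band, yet gain proportionally no more than white at the apex. Provisionally budget a modest saving for wave V and none for wave I. White chirps should improve more on their own clicks.

These expectations rest on sparse evidence, so pilot both pink stimuli. Record in quiet and with spectrally matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz, and subtract neighbouring conditions. After aligning click and chirp in each band, compare integrated absolute amplitudes for each wave. Confirm that apical gains and basal losses explain the unmasked ratio, then use that measured r, letting the more demanding wave set the appointment length.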